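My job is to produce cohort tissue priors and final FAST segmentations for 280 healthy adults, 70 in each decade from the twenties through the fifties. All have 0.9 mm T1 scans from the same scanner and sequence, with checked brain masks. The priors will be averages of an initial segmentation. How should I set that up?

Most people would worry first about mixing scanners, but there is only one scanner and sequence here.

What concerns me more is that a single initial choice gets repeated in everything I average. A model given the wrong picture rearranges whatever it can to suit. I remember this from spatial memory: decide beforehand how many points attract people's recollections of a dot, and the fit can merge and misplace the real regions. More participants will not repair the count.

My equivalent would be reaching for the standard MNI priors, leaving the tissue labels to accommodate them. In FAST that seems to mean extra white matter at the expense of gray, which I would then present as this cohort's anatomy.

Using MNI merely to initialize still biases the segmentations, and averaging passes some of that on. So I will start without priors, on bias-corrected brains in native space. For each decade I will refine a nonlinear template until it stabilizes, warp the partial volume maps to it, and average by tissue. Finally I will register those priors back and resegment with `-A` and `-a`, adding `-P` to keep them active through the final classification.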